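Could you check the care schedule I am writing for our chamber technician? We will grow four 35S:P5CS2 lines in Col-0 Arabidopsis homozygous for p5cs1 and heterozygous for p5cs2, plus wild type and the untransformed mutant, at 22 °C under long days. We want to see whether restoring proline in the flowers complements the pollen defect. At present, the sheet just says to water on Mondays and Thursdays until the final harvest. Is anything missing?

Yes, the sheet needs a switch to mild salt when flowering begins. With water alone, your transformants will have low inflorescence proline despite the 35S promoter, so you would not be testing restored flowers at all. Salt raises it to about what unstressed wild type contains. I would give the technician these instructions.

**From sowing until flowering:** Water normally and keep all four lines. Check regularly for the start of flowering. Do not exempt a line from the next stage because its rosettes test well, as early expression and proline can fall away later.

**From the onset of flowering:** On Mondays and Thursdays, water with 100 mM NaCl, made with 29.2 g of NaCl in a final volume of 5 litres. Continue until the final harvest. Make this the most prominent line on the sheet.

**On those same days:** Give that solution to the wild-type and untransformed mutant trays too. They keep us from mistaking a response to salt for complementation. Hold a few extra wild-type pots in a separate, labelled tray on plain water as the unstressed reference.

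**At harvest:** Collect inflorescences for proline measurement and flowers for pollen scoring from every group. Record the genotype and watering with each sample.

For your own planning, expect roughly half the pollen in the transformants to remain defective. The treatment does not evidently add to the damage, and persistent defects are no reason to stop it or raise the dose. You will be able to say that the pollen fails even when overall floral proline is about normal, which is much more informative than failure in a depleted flower.

The regime's cost to growth and seed yield isn't established, but your endpoints are proline and pollen. Add the switch at flowering and send the technician the revised sheet.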